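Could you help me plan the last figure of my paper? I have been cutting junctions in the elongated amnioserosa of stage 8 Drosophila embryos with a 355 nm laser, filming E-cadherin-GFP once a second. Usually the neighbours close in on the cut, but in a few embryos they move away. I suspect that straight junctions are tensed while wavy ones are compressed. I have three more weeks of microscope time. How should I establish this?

The usual approach is to sort recoil by junction shape, but that assumes each shot hit only a junction. Amnioserosa nuclei often extend beneath junctions, invisible in your channel, and nuclear hits correlate with outward movement. The mechanism is unknown, but your tensed class may not exist.

1. Image histone-RFP with E-cadherin-GFP, and measure the extent of damage in pilot cuts.
2. Take a stack through the nuclei immediately before each shot. Choose sites where damage will miss every nucleus, including the neighbours'.
3. Sample straight, curved and tricellular junctions this way. Make a separate set of cuts deliberately over nuclei.
4. Reimage the nuclei, and have a colleague score hits without seeing the movement.
5. Run particle image velocimetry from one second before to five seconds after cutting. Report speeds and the fraction of inward vectors per embryo, alongside uncut tissue and a tissue known to be tensed.
6. Tabulate direction against hits, reporting hits separately.

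Pursue your hypothesis only if straight junctions still open when nuclei are spared. Describe the existing outward cases as unexplained and possibly artefactual.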